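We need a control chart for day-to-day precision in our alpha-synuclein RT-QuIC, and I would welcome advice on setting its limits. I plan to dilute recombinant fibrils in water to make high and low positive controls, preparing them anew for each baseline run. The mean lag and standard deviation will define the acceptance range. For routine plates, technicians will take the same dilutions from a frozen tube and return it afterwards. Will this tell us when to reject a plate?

Your limits will only be useful if baseline and routine controls are handled alike. Freezing water dilutions of these fibrils once shortens lags markedly in at least one version of RT-QuIC, and five cycles shorten them further. The low control moves most, so a common adjustment won't rescue both charts. You could reject sound plates, or miss a slowing assay because its control is getting faster.

1. Store concentrated stock as snap-frozen, single-use aliquots at −80 °C. One suitable formulation is 50 µM monomer equivalents in 50 mM Tris pH 7.0, 100 mM NaCl and 0.02% sodium azide.
2. Choose one routine. Diluting afresh works, though it has not been shown to outperform uniformly frozen dilutions.
3. Before adopting frozen controls, compare once-frozen and unfrozen halves at 50 pM and 50 nM final. Use triplicates on one plate with unseeded wells, and equalise tubes, mixing and time as liquid.
4. If the gap exceeds replicate variation, repeat on another day and stay with fresh dilutions. Otherwise allow one freeze, and periodically compare stored aliquots with fresh ones.

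Start your chart with freshly diluted controls on both baseline and routine plates, and discard the leftovers.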